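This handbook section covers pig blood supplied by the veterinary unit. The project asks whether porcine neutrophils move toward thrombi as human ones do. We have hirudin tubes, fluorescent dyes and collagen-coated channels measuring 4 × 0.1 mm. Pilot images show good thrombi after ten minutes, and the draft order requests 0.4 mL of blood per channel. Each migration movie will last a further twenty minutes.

That volume would run out before filming starts. Neutrophil guidance depends on blood continuing to feed the thrombi.

1. Order 1.2 mL per channel plus dead volume, because 100 s⁻¹ requires 40 µL/min for thirty minutes.
2. Add dyes directly to the blood, so that no rinse is needed.
3. Track crawling during uninterrupted perfusion, because buffer or stopped flow can leave healthy cells slow and directionless, mimicking a species difference.
4. Run human blood and a separate porcine washout channel alongside, because this dependence needs confirming in pigs.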